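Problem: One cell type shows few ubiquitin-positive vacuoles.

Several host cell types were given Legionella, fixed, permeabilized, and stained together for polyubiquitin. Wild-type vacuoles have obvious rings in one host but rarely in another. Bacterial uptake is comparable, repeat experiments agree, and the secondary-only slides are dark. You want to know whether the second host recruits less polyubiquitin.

**Possible cause:** Stained cytosolic polyubiquitin may be hiding rings, which none of those checks excludes. Verify this locally, because findings in U937 cells conflict and masking in Kc167 cells remains unproven.

**Check first:** Image intact cells with wild-type and dotA bacteria at matching settings below saturation. Mouse bone marrow-derived macrophages and U937 cells are normally scorable, with approximately 55–80% of wild-type vacuoles positive. If the controls separate clearly, keep the intact-cell counts.

**If bright cytosol obscures the positive control:**

1. Gently break every cell type in cold, isotonic, detergent-free buffer with protease and deubiquitinase inhibitors, monitoring by microscopy.
2. Pellet nuclei and unbroken cells at low speed.
3. Spin the postnuclear supernatant onto coated coverslips, then fix and stain.
4. Score 100 or more membrane-marked vacuoles per replicate against a dotA threshold.
5. Confirm that isolation preserves the low-background host's score and leaves dotA negative.

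**Interpretation:** If the difference disappears, masking is likely. Otherwise, consider timing, membrane damage, ubiquitination, or selective vacuole loss. Report obscured samples as not reliably assessable, and do not call their recruitment reduced.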